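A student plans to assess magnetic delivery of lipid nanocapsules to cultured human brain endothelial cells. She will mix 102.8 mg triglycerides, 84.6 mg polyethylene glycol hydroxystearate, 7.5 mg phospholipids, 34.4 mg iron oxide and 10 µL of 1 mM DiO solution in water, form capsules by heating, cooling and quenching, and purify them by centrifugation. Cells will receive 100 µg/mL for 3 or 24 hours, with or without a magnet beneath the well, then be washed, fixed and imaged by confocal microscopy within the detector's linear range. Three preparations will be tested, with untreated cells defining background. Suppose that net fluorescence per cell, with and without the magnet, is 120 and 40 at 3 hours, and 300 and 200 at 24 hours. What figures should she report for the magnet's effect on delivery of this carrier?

I first wonder whether a cell meets a different capsule because of the label. The DiO amounts to 10 nmol, roughly 9 µg in 229 mg of ingredients, or 0.004%. That is about one dye molecule per thousand phospholipids, before counting the much more abundant surfactant, so a meaningful change in size or charge is implausible.

Following a capsule through the incubation, I expect the magnet to bring it to the cells sooner, while unassisted capsules arrive gradually. Could its dye leave on the way? DiO's two long chains favour staying in the lipid, and transfer would have to supply much of the signal to distort the comparison seriously, which seems unlikely. After arrival, some capsules may remain on the surface despite washing. They still count as delivered, although claiming internalisation would require optical sections with a membrane marker.

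The readings are already background-corrected and linear, so I would report a 3.0-fold increase in cell-associated fluorescence at 3 hours (120/40, or 200% more) and a 1.5-fold increase at 24 hours (300/200, or 50% more), with the spread across preparations. The absolute gains are 80 and 100 units, consistent with the magnet providing most of its advantage early.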